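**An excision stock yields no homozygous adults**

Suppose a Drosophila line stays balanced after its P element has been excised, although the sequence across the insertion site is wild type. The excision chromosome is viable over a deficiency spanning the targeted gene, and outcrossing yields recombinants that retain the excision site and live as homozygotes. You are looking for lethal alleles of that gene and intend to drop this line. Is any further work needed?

No further search of the gene is needed. A lethal line with a clean insertion site can still be an allele, and it calls for sequencing of the whole gene and flanks when it fails to complement a spanning deficiency. Here the deficiency complements, and the lethality recombines away from the locus. Together those results place the lethal mutation elsewhere on the chromosome, so reading more of the targeted gene would not explain the deaths. Record an unrelated background lethal and remove the line from your allele collection.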